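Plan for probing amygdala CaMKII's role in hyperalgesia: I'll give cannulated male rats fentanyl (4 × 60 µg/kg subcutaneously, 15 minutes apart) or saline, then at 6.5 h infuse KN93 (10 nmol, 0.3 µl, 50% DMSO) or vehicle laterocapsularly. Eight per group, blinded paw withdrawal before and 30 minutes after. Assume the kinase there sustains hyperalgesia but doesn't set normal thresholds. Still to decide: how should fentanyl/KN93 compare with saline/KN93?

Thirty minutes after infusion, fentanyl/KN93 thresholds should be close to saline/KN93 thresholds, with both near the normal baseline. Incomplete inhibition would leave the fentanyl group somewhat lower.

By 6.5 h, fentanyl's analgesia should have given way to hyperalgesia, so the fentanyl rats will start with lower thresholds. If the kinase sustains that state, inhibiting it should bring them back up, while fentanyl/vehicle rats stay low. Saline/KN93 rats should barely move because the kinase does not set their thresholds.

The infusate is concentrated, at about 33 mM, and KN93 also blocks some potassium and calcium channels at micromolar levels, so actions beyond the kinase are plausible near the tip. Could they upset this comparison? Both groups receive the same dose and solvent at the same site, so a general change in sensitivity would move both and would show up as a difference between saline/KN93 and saline/vehicle. Channel block that selectively quietened the sensitised circuit would also bring the groups together. That would limit a claim about mechanism from KN93 alone, which is what the kinase-inactive analogue KN92 is for, but it leaves the prediction under our assumption intact.

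The expected pattern is therefore a rise in the fentanyl/KN93 group only, closing the pre-infusion gap. We will test the fentanyl-by-KN93 interaction on the change scores and report the remaining gap with its confidence interval, since a nonsignificant difference with eight per group does not establish equality.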